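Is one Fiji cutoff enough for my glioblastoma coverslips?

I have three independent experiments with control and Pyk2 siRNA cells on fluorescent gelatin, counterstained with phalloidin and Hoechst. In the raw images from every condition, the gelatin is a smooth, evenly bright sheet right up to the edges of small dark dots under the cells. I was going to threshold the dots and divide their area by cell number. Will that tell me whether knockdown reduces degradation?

Yes, ordinary thresholding suits these images.

It becomes misleading when cells physically pull the coating off the glass, as can happen after a treatment that changes adhesion or contractility, including Pyk2 knockdown. That leaves sharp gaps next to bright, bunched or wrinkled gelatin, and the software counts them as digestion. However, you describe a smooth sheet with even brightness up to each dot, and you saw it in the raw images of the knockdown as well as the control. You have nothing to mask, so proceed as follows.

1. Confirm that the images being compared share their acquisition settings, and code the filenames so that you work blind.
2. If illumination needs correcting, apply the same background procedure to every image.
3. Pick a cutoff that separates intact gelatin from obvious dots. Check its overlay on several coded images, then hold it constant across the groups.
4. Measure the selected area in each field and count the Hoechst-stained nuclei in those same fields. Include cells that have degraded nothing, and handle cells at the image border consistently.
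5. For each coverslip, calculate degradation per cell as total degraded area divided by total nuclei.
6. Overlay the phalloidin channel and count cells with actin puncta above dark dots. Divide by all cells scored and multiply by 100 to obtain the percentage forming invadopodia.
7. Average the coverslips within each condition and experiment, then compare control with knockdown, keeping the values paired by experiment. Your sample size is three, however many fields you photographed.

Show both the area per cell and the percentage in your figure. They answer different questions, because the amount digested can change severalfold while the proportion of active cells stays about the same. If area per cell is consistently lower after knockdown, you can read that as reduced gelatin degradation.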